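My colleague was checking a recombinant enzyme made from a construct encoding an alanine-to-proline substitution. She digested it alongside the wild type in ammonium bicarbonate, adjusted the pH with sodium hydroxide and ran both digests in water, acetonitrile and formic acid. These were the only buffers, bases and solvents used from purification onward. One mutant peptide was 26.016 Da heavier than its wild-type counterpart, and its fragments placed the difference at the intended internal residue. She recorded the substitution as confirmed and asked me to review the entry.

A hasty review would wrongly dismiss this peak as a reagent adduct because the mass looks familiar. That concern arises when peptides contact a trialkylamine. Even new or distilled triethylamine can carry acetaldehyde, which condenses with N-termini and adds C₂H₂, or 26.016 Da, exactly the difference between alanine and proline. Trimethylamine and tripropylamine can likewise add 12 and 40 Da. In those preparations, one searches for the adduct and suppresses it by pretreating the reagent with a primary amine.

Her samples, however, met only ammonium bicarbonate and sodium hydroxide as bases, and the mobile phase contained no amine. There was no trialkylamine to bring in the aldehyde. The fragments agree with this, since an N-terminal adduct would shift the b ions from the start and leave the y ions unchanged.

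The usual review is therefore enough. I compare the precursor with the calculated mutant mass and check that the b and y ions shift only when they contain the substituted residue. Her assignment stands, and she needs no pretreatment or repeat digest.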